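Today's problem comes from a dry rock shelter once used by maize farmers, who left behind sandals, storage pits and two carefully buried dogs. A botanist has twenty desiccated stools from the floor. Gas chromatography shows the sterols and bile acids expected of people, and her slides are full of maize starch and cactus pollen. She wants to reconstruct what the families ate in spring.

Before she writes that menu, remember the dogs. A stool with convincingly human lipids can be rich in dog DNA, so she could be describing an animal's meals. Shared food or scavenged human faeces might explain this, although the cause is untested and the frequency unknown.

She can check her own collection by extracting DNA from about 0.25 g of each stool's interior, including the perfectly ordinary ones, and shotgun sequencing roughly 2–4 million reads. She should assign unique reads against a broad database, then divide dog reads by the sum of dog and human reads. No cutoff has been validated, so she needs blanks, floor sediment and stools of secure origin for comparison. She should also look for the short fragments and terminal C-to-T damage of old DNA, and consider dog meat or later contamination as sources.

Where authenticated DNA agrees with the lipids, the pollen goes on the family menu. Where dog DNA dominates, she reports the conflict and sets the stool aside as possibly canine. Without usable DNA, its producer stays unconfirmed.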